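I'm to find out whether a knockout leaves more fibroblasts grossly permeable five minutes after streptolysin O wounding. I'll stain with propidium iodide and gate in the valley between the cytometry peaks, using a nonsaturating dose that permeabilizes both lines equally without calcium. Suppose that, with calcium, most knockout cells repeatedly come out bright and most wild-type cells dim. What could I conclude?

Greater toxin sensitivity is the obvious objection, but the equal calcium-free wounding answers it.

I'm more interested in the cutoff, since a boundary drawn for strong positives drops weak ones. Partly resealed cells can sit below a valley gate and pass as repaired, hiding a mild defect. Labs disagree on this, so anyone claiming normal repair should check with a gate at the no-toxin peak's upper edge, one to two minutes of recovery and several doses.

To mislead me, though, those faint cells would have to bear on my question. I'm asking about gross permeability, which is what the bright peak measures. Either dim peak may well contain slightly leaky cells, but relabelling them wouldn't remove one bright cell from the knockout's excess. I'll keep the valley gate and, given that result, conclude that the knockout fails outright more often under these conditions.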